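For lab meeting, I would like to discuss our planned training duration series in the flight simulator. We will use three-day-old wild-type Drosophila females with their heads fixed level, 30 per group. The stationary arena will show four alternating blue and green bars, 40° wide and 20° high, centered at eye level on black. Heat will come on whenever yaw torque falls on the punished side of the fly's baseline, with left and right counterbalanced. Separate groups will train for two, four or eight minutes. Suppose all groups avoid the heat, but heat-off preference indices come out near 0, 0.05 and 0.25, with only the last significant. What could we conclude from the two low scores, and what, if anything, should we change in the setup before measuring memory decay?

My first temptation is to say that two or four minutes produces no memory, but the score sits several steps downstream of learning. A fly must sense the heat, link it to her torque, retain that link and express it with the heat off. Avoidance shows that sensing and steering work, but she could escape heat without remembering anything.

Could the arena be suppressing learning? Colors that predict heat can engage learning about the outside world and inhibit learning about the fly's own action. Here, though, the bars are stationary and the head is fixed, so turning effort should not swap blue for green in her view. Both colors are present whether she is punished or safe, leaving torque as the useful predictor. I see no reason to remove them.

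Could a turning bias produce the 0.25? Counterbalancing should cancel a shared bias or drift. Fatigue also fits poorly as an explanation for the low scores, since the longest-trained flies score best.

That leaves the readout. Weak memory could be lost in the variation among 30 flies, or fade within the test, where the formerly punished side is now safe. I would therefore read 0 and 0.05 as no detectable preference under these conditions, with their confidence intervals showing how much could have been missed. They establish neither absent learning nor faster forgetting. Nor does one significant group establish a threshold, or even a difference between groups without a direct comparison.

I would keep the setup unchanged and use eight minutes of training for the decay series. I am fairly confident that the shorter sessions simply give too little training for a measurable aftereffect, and I expect an initial score near 0.25. My one precaution is to test separate flies at each delay, because repeated heat-off tests could make extinction look like forgetting.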